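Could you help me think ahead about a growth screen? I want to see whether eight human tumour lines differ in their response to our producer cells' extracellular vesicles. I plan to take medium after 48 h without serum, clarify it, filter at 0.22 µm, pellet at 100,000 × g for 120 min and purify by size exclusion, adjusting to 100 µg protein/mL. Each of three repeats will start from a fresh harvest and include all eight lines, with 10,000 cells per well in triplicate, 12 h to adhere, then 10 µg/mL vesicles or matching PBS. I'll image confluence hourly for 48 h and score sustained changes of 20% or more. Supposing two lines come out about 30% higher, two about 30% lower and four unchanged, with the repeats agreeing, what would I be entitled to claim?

Confluence responds to the area that cells cover, which is roughly cell number multiplied by area per cell. A 30% rise could therefore come from extra divisions or from each cell spreading about 14% further in both directions, while a fall could reflect slower division, death or compaction. Shape changes of that size are plausible, so this limits the wording of the claim. Nuclear counts at 48 h would separate number from area. Starting coverage and the curves before saturation also deserve inspection, since an already full well cannot show stimulation.

Variation between harvests could in principle make a line look responsive with one preparation and unresponsive with another. To create this pattern, however, batch would have to track cell line. Here every harvest is tested on all eight lines, and three independent harvests agree. Batch differences may alter the size of the effects, but they do not explain their reproducible division into increases, decreases and no change.

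If the preparation were inactive, treated wells would follow their PBS controls, which share the same roughly 10% dilution of medium. Consistent shifts in both directions would be very unlikely. If only the vesicles themselves were inactive, co-purifying material might still produce a response. Serum-free collection, pelleting and size exclusion make serum components and free growth factors unlikely causes, although large protein complexes can remain. Testing vesicle-depleted material would matter for a later claim about mechanism.

The result would support the claim that these eight lines differ reproducibly in their response to the producer cells' vesicle preparation. At 10 µg/mL over 48 h, two show about 30% greater confluence, two about 30% less, and four no change reaching the 20% threshold. The screen is sound for that purpose, and matching cell counts would allow the changes to be described as differences in net cell growth.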